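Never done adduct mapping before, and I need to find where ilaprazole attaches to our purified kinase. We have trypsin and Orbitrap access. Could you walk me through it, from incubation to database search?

Confirm labelling by intact mass, then digest with and without reduction, because ilaprazole can form disulfides that standard preparation removes. Without acid activation, drugs of this class can also leave reduction-resistant adducts, probably thioethers at benzimidazole C2, often lacking the pyridine half.

1. Desalt the kinase into reductant-free 50 mM HEPES, 150 mM NaCl, pH 7.4, allowing 20 µg per sample.
2. Incubate 5 µM protein with fresh 50 µM ilaprazole or matched 1% DMSO at 25 °C in the dark. Sample at one hour, four hours and overnight.
3. Desalt and measure intact masses. Choose the earliest clearly labelled sample.
4. Denature in 8 M urea and split. Give half 5 mM TCEP, then both halves 20 mM iodoacetamide, each for 30 minutes in the dark.
5. Dilute below 1 M urea, digest with trypsin (1:25, four hours, 37 °C), acidify and clean up on C18.
6. Inject about 200 ng on a 60-minute gradient, using data-dependent HCD at 28% energy.
7. Search in FragPipe against your kinase, host proteome and contaminants, allowing 10 ppm precursor error, two missed cleavages and 1% FDR. Make methionine oxidation and carbamidomethylation variable. Add cysteine shifts of +348.104 (drug minus water, usually the disulfide) and +181.064 (possible non-reducible benzimidazolyl thioether), and run an open search, since these shifts are predictions. If +348.104 survives TCEP, suspect a thioether retaining both halves.

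Accept sites that are absent from the DMSO control and bracketed by fragment ions, then confirm by mutation. Digest the sequence in silico beforehand, as cysteines in very short or long peptides may need Glu-C.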